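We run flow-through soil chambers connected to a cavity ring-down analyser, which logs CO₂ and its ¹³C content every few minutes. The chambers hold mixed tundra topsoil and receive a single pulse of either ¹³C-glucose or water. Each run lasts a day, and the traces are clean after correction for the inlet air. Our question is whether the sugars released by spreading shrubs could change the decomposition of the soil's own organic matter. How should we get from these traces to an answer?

Most people would partition the traces, integrate the soil-derived part and read any drop below the control as slower decomposition. That calculation gives short-term native carbon loss correctly. However, microbes can shift their respiration to glucose while continuing to break down organic matter for nitrogen. Native CO₂ may then decline while gross nitrogen mineralisation increases severalfold, and frequent gas readings cannot reveal this. You need ¹⁵N pool dilution running at the same time, because even ammonium concentrations show only production minus consumption.

1. Set up three companion vessels per chamber, controls included, with the same soil, moisture, temperature and aeration. If possible, cover several glucose doses between 20 and 1,300 mg per kg.
2. When you pulse the chambers, give the companions the same solution plus about 3 mg N per kg as 99 atom% ¹⁵NH₄Cl. Distribute it evenly and keep it low, as nitrogen itself can suppress the response.
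3. Sacrifice one companion straight away, one after 4 hours and one after 24. Shake 10 g in 50 mL of 1 M KCl for an hour and filter.
4. Transfer the ammonium to acid traps by diffusion with MgO for about three days. Measure M, the ammonium-N per soil mass, and E, its ¹⁵N atom% excess.
5. For each interval of length t, compute gross mineralisation as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). With no change in M, this becomes (M/t) × ln(E₀/Eₜ).
6. Compute native CO₂ as total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), with A in atom% ¹³C, and integrate over the same intervals.
7. Show amended minus control for the two fluxes side by side.

When both move together, you have a firmer case that decomposition changed. When carbon goes down and nitrogen goes up, describe them as decoupled and make no claim of slowing. Acceleration is only suggested, because turnover of microbes or selective feeding on nitrogen-rich material also yields ammonium.

Keep the one-day limit and compare intervals, since the formula assumes constant rates without label returning from biomass. Support for this effect comes from a narrow range of forest soil, so try your largest dose first, and harvest earlier if ammonium nearly vanishes.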